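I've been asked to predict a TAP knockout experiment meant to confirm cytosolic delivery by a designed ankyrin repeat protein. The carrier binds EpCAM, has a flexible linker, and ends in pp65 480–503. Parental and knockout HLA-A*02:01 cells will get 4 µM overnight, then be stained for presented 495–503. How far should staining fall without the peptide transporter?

Only the share that came through the cytosol can depend on that route, and I'm measuring a total. Totals flatter incorporation whenever outsiders register too. I'm reminded of simulated membranes, where counting calcium by depth lumps unattached ions together with bound ones.

My outsiders would be carriers in the medium. Antibody fusions ending at 503, the epitope's last anchor, load surface MHC-I directly, and losing TAP barely dims them. This scaffold may differ, but I expect a small drop, with parental staining overstating delivery.

I'll request 480–516 as well. Its native tail should bar surface loading and still be processed: on antibodies, seven residues is the minimum and 13–16 ideal. Three hours at 4 °C should stain only the short version if I'm right. Provided the long one is negative there and positive after 18 hours at 37 °C, I'll use it for the knockout comparison and look for a substantial fall.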